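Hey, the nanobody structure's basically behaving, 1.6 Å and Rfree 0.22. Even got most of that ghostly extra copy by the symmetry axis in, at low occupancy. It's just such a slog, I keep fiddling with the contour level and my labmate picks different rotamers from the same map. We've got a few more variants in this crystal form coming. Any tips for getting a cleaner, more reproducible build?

Check whether the ghost overlaps its own symmetry mate. If so, no contour will separate them, so try building in a temporary supercell. First exclude twinning, missed superlattice spots and lower symmetry.

1. Superpose the good copy, without waters or alternates, and rigid-body refine it. Use reference-model restraints, loosening them only where CDRs or contacts clearly differ.
2. Refine one occupancy with tightly restrained isotropic B factors, ignoring contacts with an overlapping mate (maximum 0.5 on a twofold).
3. For overlap at occupancy near 1/n, enlarge the cell n-fold, checking that the space group gives clash-free packing. Copy the ordered chains by the old cell translation and include the ghost once, all at full occupancy.
4. Reindex, for example as (3h, k, l) for tripled a, and extend the existing free flags to all unmeasured reflections. REFMAC then fills these from the model, separating the densities.
5. Rebuild, regenerating the translated copies each round and using NCS restraints. Keep template rotamers unless a difference peak above about 3.5 sigma and the contacts support another. Add waters last.
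6. Collapse to the true cell, restore the ghost's occupancy, refine and deposit that model.

The supercell map flatters your model, and the method is uncertain beyond one-third occupancy, so check geometry, Rfree and difference density after collapsing. Settle important rotamers with a polder map. In the true cell, agree on a contour in electrons per cubic ångström, about your normal level times the occupancy. Without overlap, skip steps 3, 4 and 6 and build there.

For the variants, reuse this model, indexing convention and free set in one script, re-refining the occupancy each time. Run the first round without the ghost to confirm it's there, since its occupancy can vary between crystals.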